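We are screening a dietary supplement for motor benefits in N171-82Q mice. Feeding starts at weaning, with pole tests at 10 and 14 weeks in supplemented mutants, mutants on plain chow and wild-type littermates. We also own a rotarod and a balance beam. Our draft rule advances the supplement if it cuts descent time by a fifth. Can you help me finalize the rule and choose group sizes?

Make rotarod performance or beam slips your primary endpoint, and define benefit as movement toward wild-type values. Young N171-82Q mice can descend faster than healthy littermates despite being impaired. At 10 weeks, a useful supplement might therefore lengthen descent, and your rule would discard it. By 14 weeks, males may be slower than controls, so analyze the ages separately with two-sided tests.

This age pattern rests on one laboratory's work with previously untested animals, and pole findings elsewhere are mixed. Check it in untreated mice on your own retesting schedule.

Film the descents and count slides and falls. Analyze all trials, then controlled descents alone, reporting exclusions for each group. A shorter time with more sliding should never count as improvement.

For 80% power at a two-sided alpha of 0.05, allow about n = 16σ²/(fΔ)² mice per group. Here σ is your primary endpoint's pilot standard deviation, Δ is the genotype gap and f is the fraction rescued. Estimate these by sex. Detecting half rescue of a two-standard-deviation gap takes about 16 per group.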